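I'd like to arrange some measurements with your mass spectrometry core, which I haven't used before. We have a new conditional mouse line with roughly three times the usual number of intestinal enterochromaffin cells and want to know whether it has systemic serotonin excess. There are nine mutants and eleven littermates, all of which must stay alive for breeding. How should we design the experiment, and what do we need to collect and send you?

I would measure whole-blood serotonin by LC-MS/MS with a deuterated internal standard in all twenty mice. Platelets carry nearly all circulating serotonin, so a small survival bleed reflects gut output over several days, while plasma is easily distorted by platelet activation.

With protocol approval, take 50 µL from the saphenous vein into EDTA twice, two weeks apart. Sample at the same time of day, alternate genotypes, keep the diet constant, and avoid pregnant or nursing females. Mix gently, transfer a measured 20 µL into a tube with fresh ascorbic acid (about 0.1% final), and freeze promptly at −80°C, protected from light. Use the fresh remainder for a platelet count, since platelet number affects the result.

Confirm the volume and preservative with us first, then send coded tubes on dry ice with a sheet listing ID, genotype, sex, age, litter, collection time and additives. Include a few spare wild-type aliquots for setup. Compare each mouse's average, allowing for sex and litter.

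Three times the cells need not mean three times the serotonin, because platelet uptake can saturate and the liver clears much of the surplus. Take another 50 µL at one bleed and freeze the plasma, so we can check 5-HIAA for increased turnover if blood serotonin is normal.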